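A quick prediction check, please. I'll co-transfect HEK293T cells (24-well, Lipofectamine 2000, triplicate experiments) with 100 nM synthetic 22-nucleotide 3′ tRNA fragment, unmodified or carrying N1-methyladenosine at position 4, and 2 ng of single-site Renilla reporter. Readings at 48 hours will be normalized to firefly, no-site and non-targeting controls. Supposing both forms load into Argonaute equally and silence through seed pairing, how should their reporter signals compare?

Let's ride along with the fragment. It escapes an endosome, loads into Argonaute and presents nucleotides 2 to 8 to passing messages. With ordinary adenosine at position 4, it pairs with the reporter site. With N1-methyladenosine, a methyl group and positive charge sit on the Watson–Crick face, so we have effectively put a mismatch in the middle of the seed.

Could it lose that mark during the 48 hours? Demethylation or rearrangement to N6-methyladenosine could restore pairing, but a large share would have to convert early. Rearrangement is slow near neutral pH, and Argonaute should limit access by demethylases, so we would expect at most some narrowing of the difference.

At 100 nM, our fragment also has far more copies for company than it would naturally. That limits claims about endogenous silencing, but we are comparing equally loaded forms, and abundance is unlikely to rescue a broken seed acting on a single site.

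We should therefore see lower normalized Renilla with the unmodified fragment and a higher signal with the methylated one, close to the non-targeting control, perhaps with slight residual repression. Neither should specifically affect the no-site reporter.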